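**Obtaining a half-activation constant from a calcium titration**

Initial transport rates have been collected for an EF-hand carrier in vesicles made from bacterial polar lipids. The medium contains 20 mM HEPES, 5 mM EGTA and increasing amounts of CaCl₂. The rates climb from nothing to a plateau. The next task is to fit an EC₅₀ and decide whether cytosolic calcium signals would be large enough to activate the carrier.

**Before fitting:** This curve may describe the bilayer. With little salt and no divalent cations, negatively charged vesicles can lose all uptake, probably through instability, and calcium rescues them without any sensor.

**Action:** Prepare fresh vesicles with magnesium present and repeat the titration at about 1.5 mM free Mg²⁺ throughout. Recalculate total magnesium at each point, because calcium displaces it from EGTA. Titrate the carrier without its EF-hand domain too. Fit only a response that survives magnesium and requires that domain. If the curve becomes flat, there is no EC₅₀ to report.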